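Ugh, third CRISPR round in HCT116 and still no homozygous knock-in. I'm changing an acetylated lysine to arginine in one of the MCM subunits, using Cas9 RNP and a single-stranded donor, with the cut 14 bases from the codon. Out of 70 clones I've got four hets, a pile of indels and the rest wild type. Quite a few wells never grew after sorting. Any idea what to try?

The 14 base gap is my main suspect. Incorporation from a single-stranded donor falls steeply beyond about 10 bases, and with four hets in 70 clones, you wouldn't expect a homozygote even if it were perfectly healthy. Find a guide cutting within about five bases, using an NG-PAM Cas9 or Cas12a if necessary.

Recutting is next, so make sure the donor silently destroys the PAM or seed. Use 40 to 60 base arms with phosphorothioate ends, and if you're stuck with this guide, add silent changes between the cut and the codon to discourage partial incorporation. To reduce indels, give 0.5 to 1 µM AZD7648 for 24 hours after electroporation. It can promote large deletions, so check apparent homozygotes by long PCR and copy number.

The quickest route is probably to retarget two of your hets. Sequence their other alleles first and choose a guide that spares the edited copy. If one is already KR over an early frameshift, the mutant protein very likely supports growth by itself.

Lethality is possible, but empty wells are weak evidence. Sorting kills some cells, and MCMs are essential, so biallelic frameshifts will kill more. To find out, edit a het with the KR donor and, in parallel, a silent donor that keeps the lysine. Give both a new silent marker, then sequence the pools at days 3 and 14. If both start low, editing is the problem. If the new KR allele fades while the control holds, the mutation is costing fitness.

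Only sort once the pool looks good, ideally above 10% correct editing, and use 50% conditioned medium. Keep the plates for three weeks and pick the small colonies too, since your homozygotes may be the slow ones.

If KR really is selected against, put a degron on the endogenous subunit and complement with wild type or KR, so you can study the first S phase after depletion.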